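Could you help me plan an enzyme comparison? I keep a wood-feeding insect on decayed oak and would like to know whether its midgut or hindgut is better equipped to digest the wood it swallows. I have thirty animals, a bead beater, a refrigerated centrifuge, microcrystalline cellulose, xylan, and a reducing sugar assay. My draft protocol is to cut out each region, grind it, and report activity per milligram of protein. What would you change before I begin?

A rate from a ground gut segment comes from two pools of enzyme, one mixed with the food and one held in the wall. Midgut wood is enclosed by the peritrophic membrane, so the wall pool probably acts only on soluble fragments. That pool can make up roughly four fifths of midgut activity, whereas hindgut activity is mostly luminal. Grinding everything together can reverse your ranking, and dividing by protein cannot repair it. The essential change is to separate contents from wall first.

1. Weigh the animals and dissect the midgut, anterior hindgut, and posterior hindgut. Pool two animals per replicate if needed.
2. Give each piece its own dish with about 100 µL of cold buffer at its luminal pH.
3. Cut it lengthwise, including the midgut's membrane, and rinse gently without scraping.
4. Put the fluid and every particle in one tube and the wall in another, then bead beat them.
5. Spin at 20,000 × g for 10 minutes at 4°C and save the supernatants.
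6. Wash the pellets with protease inhibitor solution, extract with mild lysis detergent for 10 minutes on ice, and spin again to recover bound enzyme.
7. Assay both extracts at the regional pH against matching blanks.

For each extract, multiply µmol of reducing sugar per minute by extract volume over assayed volume, then divide by the pooled body mass. Add the two extracts, sum the hindgut compartments, and compare luminal totals within each replicate. Report the walls and individual compartments too, since a hindgut lead may appear only after summing.

Reserve some animals for intact segments. If lumen plus wall falls well below the intact value, suspect handling losses. Few species have been examined this way, so calculate lumen / (lumen + wall) for each region. If those shares are similar, whole segments will rank your regions adequately.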